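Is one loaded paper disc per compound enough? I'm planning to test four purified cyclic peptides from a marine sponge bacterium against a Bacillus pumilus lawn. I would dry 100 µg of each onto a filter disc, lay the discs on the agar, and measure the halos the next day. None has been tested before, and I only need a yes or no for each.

No, because a blank at 100 µg can't justify a "no". One cyclic peptide inhibits at a low dose yet gives no zone at ten times its best dose, for unknown reasons. That is known from agar wells with one strain, so check your discs directly. Load dilutions of one stock spanning several orders of magnitude, at constant volume, with triplicates and solvent-only discs. If halos shrink at higher loads, add intermediate loads and report both ends of the active range. Answer "no, at these doses" only when every load is blank.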